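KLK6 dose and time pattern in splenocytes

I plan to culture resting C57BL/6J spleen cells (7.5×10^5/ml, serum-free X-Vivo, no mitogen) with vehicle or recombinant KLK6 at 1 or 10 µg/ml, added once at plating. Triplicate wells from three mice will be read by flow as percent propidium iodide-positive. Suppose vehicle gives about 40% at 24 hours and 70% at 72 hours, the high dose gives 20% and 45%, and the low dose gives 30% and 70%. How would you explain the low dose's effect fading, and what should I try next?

Let's follow a resting lymphocyte. It leaves the spleen, loses its stromal and cytokine support, and starts drifting towards apoptosis. At plating it meets KLK6, which apparently delays that process. The pressure to die continues for three days, while the enzyme is supplied once and sits at 37°C, where it can cleave itself or meet inhibitors released by cells.

Could division be diluting the dead cells and imitating protection? At 24 hours, moving from 40% to 20% dead would require 60 live cells to become 160 alongside the same 40 corpses. Even the low dose would need about 93. Resting lymphocytes generally take more than a day to complete a first division even with a mitogen, and we have none. That cannot plausibly explain the early effect, and it is unlikely to dominate later.

Now we look at the survivors, treating the percentages as rough cell numbers. Between 24 and 72 hours, vehicle goes from 60 live cells to 30, the low dose from 70 to 30, and the high dose from 80 to 55. So about 50%, 43% and 69% survive that interval. The low dose looks like a brief reprieve, after which the spared cells die too. Some could already be committed to death at 24 hours while still excluding propidium iodide.

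The likeliest explanation is transient protection, with active KLK6 falling below an effective level at the low dose while the tenfold higher dose stays effective longer. The alternative is that a weak signal only postpones death even when it persists. To separate these, we compare a single 1 µg/ml dose with re-addition every 12 to 24 hours, using matched vehicle additions and a single dose equal to the cumulative amount. We read at 24, 48 and 72 hours with annexin V and counting beads, and assay KLK6 activity in the medium. Falling activity with rescue by replenishment supports enzyme loss, whereas fading despite maintained activity points to insufficient signal or desensitisation.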